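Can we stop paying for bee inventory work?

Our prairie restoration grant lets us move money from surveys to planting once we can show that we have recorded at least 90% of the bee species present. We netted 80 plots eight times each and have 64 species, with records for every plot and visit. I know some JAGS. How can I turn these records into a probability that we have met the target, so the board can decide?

The usual first move is to fit a data-augmented occupancy model and count the draws in which 64/N is at least 0.9, meaning richness N is 71 or less. That is the right quantity, but it depends on the chains exploring N properly.

Under a Beta(0.001, 1) inclusion prior, JAGS struggles most when virtually every species has been found. The inclusion indicators mix sluggishly, and R-hat for N can top 1.5 or become infinite. You could mistake that for a need for more netting. Conversely, chains all stuck at 64 would suggest certain success.

1. Run a pilot with extra all-zero species, defining N as the sum of all inclusion indicators. Keep that beta prior and put normals with SD about 2.25 on logit-scale community means, which helps contain implausible totals.

2. Simulate occupancy ψ and detection p from the fitted community, and average [1 − ψ(1 − (1 − p)^8)]^80. This estimates the proportion you missed and guides everything else.

3. If it is negligible, launch chains with few, some and many extra species switched on. Inspect their N traces individually and assess hyperparameter convergence separately. Longer runs may not help. If sticking persists, tell the board that the exact probability is unreliable, and show the missed proportion provided the hyperparameters converged.

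4. If it is above about 15–20%, you cannot claim the target. Such data tend to converge, but their wide, often inflated totals won't reliably tell you how many bees remain.

5. Enlarge the augmentation until the highest tenth of the span from minimum sampled N to the ceiling contains under 1% of draws, or use a known regional pool as the limit. An arbitrarily low ceiling flatters your coverage.

6. See whether the decision survives different priors and covariates, such as flower cover. Missing predictors can yield tight underestimates. Check the fitted share of elusive species too, since too few would favour stopping early and too many would prolong the work.

Tell the board that bees which almost never enter a net lie beyond any of these checks. For subsequent monitoring without a total, a fixed species list is faster.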